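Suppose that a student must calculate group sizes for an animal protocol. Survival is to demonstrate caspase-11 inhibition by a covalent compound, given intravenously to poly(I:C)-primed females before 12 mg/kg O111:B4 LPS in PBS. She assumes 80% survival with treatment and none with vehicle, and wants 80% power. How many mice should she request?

Her large effect presumes conditions in which the outcome is easily prevented. Such conditions can leave several contributors each essential, so that disabling any one succeeds, and replication cannot tell them apart. Here TLR4 may be essential alongside caspase-11. A handful of mice could yield a significant result for a compound acting solely on TLR4.

The dose must therefore be settled before the numbers. Priming does not guarantee TLR4-independent death, so she should pilot around 25 mg/kg for the lowest challenge at which primed *Tlr4*−/− mice reliably reach humane endpoints and *Casp11*−/− mice retain an advantage. A selective inhibitor can then be expected to save roughly 25%, a tentative figure. Detecting that against zero takes about 25–30 mice per group. She should refine this with a log-rank calculation from pilot survival times, and request compound and vehicle groups of both wild-type and *Tlr4*−/− mice.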